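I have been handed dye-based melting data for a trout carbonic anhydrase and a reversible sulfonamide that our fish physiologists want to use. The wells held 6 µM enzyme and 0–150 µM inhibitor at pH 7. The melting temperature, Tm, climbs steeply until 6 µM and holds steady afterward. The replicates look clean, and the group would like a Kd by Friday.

Equilibrium predicts continued climbing, so perhaps this inhibitor leaves too slowly. Fitting the flat stretch would understate affinity. I'll verify active enzyme concentration, then force a ligand-depletion model through just the inhibitor-free Tm and the first saturated point, at 1:1.

That remedy has little validation, so I need another titration at pH 5, where binding weakens, with its own unfolding parameters. I'll divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), using the sulfonamide and zinc-water pKa values, respectively. Unless these intrinsic constants agree within about twofold, my number stays unconfirmed.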